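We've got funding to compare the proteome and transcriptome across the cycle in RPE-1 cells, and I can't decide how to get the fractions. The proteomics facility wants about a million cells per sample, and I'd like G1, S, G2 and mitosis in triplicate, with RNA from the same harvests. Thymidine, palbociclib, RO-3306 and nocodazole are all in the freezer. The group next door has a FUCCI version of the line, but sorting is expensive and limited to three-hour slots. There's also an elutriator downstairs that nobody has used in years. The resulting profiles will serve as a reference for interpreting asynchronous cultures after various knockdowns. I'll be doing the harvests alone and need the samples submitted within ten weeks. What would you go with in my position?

I'd sort untreated FUCCI cells for G1, S and G2, and collect mitotic cells by shake-off. Drug arrests would build stress responses into a reference meant for asynchronous cultures.

- Add Hoechst 33342 (about 5 µg/mL, 30 minutes), since standard FUCCI separates S from G2 poorly.
- Book a pilot, three replicate slots and a spare. Bring 20 to 30 million subconfluent cells each time, collect 1.2 million per fraction cold, and split for protein and RNA.
- Pool repeated shake-offs on ice. If yields are poor, use nocodazole (50 ng/mL, three hours) and flag that fraction as treated.

Ask whether the facility can accept 200,000 cells, as many can. If sorting proves unaffordable, use palbociclib (150 nM, 24 hours) and release, with an asynchronous control. Reviving the elutriator could eat your ten weeks.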